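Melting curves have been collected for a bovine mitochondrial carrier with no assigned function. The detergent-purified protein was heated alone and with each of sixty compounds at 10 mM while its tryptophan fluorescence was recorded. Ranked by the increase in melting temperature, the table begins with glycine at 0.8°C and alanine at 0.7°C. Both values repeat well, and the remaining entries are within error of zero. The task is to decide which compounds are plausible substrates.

Measure both hits on several carriers with known, unrelated substrates, and judge the target against them. The reason follows from what contributes to a shift.

For protein p and a compound at concentration c, define

ΔTm(p,c) = Tm(p,c) − Tm(p,0).

A compound can stabilize a protein through selective recognition, S, or independently of its substrate preference, N. With measurement error e, a simple working model is

ΔTm(p,c) = S(p,c) + N(p,c) + e.

Ranking shifts assumes that N is negligible. For glycine and alanine, however, N can be roughly 0.5–1°C at only 10 mM, enough to explain both hits.

Replication reduces e and leaves N intact. Raising c can increase both S and N. Similar compounds may have similar N, and zeros for other compounds say nothing about N for these two.

Changing the protein separates the terms. A carrier with an unrelated substrate should have S near zero, so its shift estimates N. If N is similar across the family, then

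S(target,c) ≈ ΔTm(target,c) − mean ΔTm(comparison carriers,c).

This gives the procedure.

1. Choose several comparators, such as the phosphate, dicarboxylate and ADP/ATP carriers, because N varies somewhat between proteins.
2. Match buffer, detergent and lipid where possible, and measure every protein with each hit at 0, 10 and 50 mM.
3. Calculate shifts from each protein's own baseline, with uncertainty from independent preparations.
4. At each concentration, favor compounds that shift only the target, or shift it well beyond the comparators' range. If none does, report no convincing candidate and enlarge the library.
5. Test survivors in liposomes, since S supports binding without proving transport. Seek genetic or metabolomic support if reconstitution fails.

The model is approximate. The mechanism behind N is unknown, and its quoted size rests on few carriers, so use the values from your own comparators.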